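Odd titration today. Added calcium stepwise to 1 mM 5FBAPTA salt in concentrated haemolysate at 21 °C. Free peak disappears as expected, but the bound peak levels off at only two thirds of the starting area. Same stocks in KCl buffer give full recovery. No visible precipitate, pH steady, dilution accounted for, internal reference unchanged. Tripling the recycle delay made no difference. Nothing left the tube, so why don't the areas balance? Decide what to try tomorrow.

My best bet is that the missing third is calcium-bound indicator stuck to protein, probably haemoglobin. At 21 °C its line is so broad that it disappears into the baseline, but at 37 °C it should show about 7 to 7.5 ppm downfield of the free peak, beyond the usual bound peak at 5.8. Full recovery in KCl clears the stocks, and the longer delay rules out ordinary saturation. If proton decoupling was running continuously, a negative NOE on the slowly tumbling complex is the other candidate.

Tomorrow I'll start by rerunning the endpoint sample at 21 and then 37 °C with decoupling off, using simple pulse-acquire, a short dead time, a wider window and plenty of scans. Recovery at 21 °C with my usual integration limits would point to the NOE. Otherwise, I'll skip automatic baseline correction, subtract an indicator-free lysate spectrum to remove probe background, and see whether including the warm spectrum's hump balances the areas.

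The protein assignment is indirect, so I'll check it with 1 mM indicator in neat, half and quarter strength lysate, diluted with KCl buffer, each measured at 21 °C before and after saturating calcium. Recovery approaching 100% on dilution would support protein binding.

If that's ambiguous, I'll spin calcium-free and saturated samples through 10 kDa filters, with buffer controls for membrane losses. Less indicator in the saturated lysate's filtrate would show calcium-dependent binding.

Meanwhile, I'll calculate today's bound fraction from loss of the free peak, since the visible bound peak misses about a third of the chelated calcium. At 37 °C I'll use (bound + hump)/(free + bound + hump).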